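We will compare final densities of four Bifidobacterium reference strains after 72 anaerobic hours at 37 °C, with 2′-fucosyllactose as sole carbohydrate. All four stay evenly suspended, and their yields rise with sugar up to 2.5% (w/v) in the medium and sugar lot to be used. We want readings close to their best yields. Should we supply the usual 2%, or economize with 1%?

Choosing the larger amount of an ingredient invites the question of whether it is too large. Surplus diaminopropane crosslinker, for example, makes certain polymers soften at lower temperatures, probably by tying up attachment sites in rings. With 2′-fucosyllactose, a strain whose optimum lies well below 2% can forfeit nearly half its biomass there.

Such a loss requires the dose to lie beyond the peak. For these four strains, in these materials, yield is still climbing at 2%. It is the 1% option that would understate them more, so keep the standard recipe.

1. Prepare the stated medium with 2% sugar from the stated lot.
2. Inoculate biological triplicates equally, with the usual no-sugar controls.
3. Read at 72 hours, and report blank-corrected OD600 with the concentration.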